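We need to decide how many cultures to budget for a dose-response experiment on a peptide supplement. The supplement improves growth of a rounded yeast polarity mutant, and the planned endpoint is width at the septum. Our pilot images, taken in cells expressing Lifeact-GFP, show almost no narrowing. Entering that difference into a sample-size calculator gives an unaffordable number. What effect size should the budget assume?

Let D be the mutant's excess width and T the narrowing the supplement could produce. Lifeact can itself remove some excess, L. In a simple model where correction stops at wild-type width, observed rescue is min(T, D − L), which vanishes as L approaches D. Required replication scales with 1/rescue², so halving rescue quadruples it.

This masking is thinly documented, so measure it. Repeat the pilot with calcofluor in mutant and wild type, crossing reporter with supplement. Calculate untreated minus treated width per replicate. If Lifeact shifts baseline or rescue, budget from untagged cells and use them throughout.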